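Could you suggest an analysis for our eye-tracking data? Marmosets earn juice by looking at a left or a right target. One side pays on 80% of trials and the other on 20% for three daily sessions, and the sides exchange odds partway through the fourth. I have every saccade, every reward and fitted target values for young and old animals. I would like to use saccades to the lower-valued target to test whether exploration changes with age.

A quick count could label one age group exploratory when it simply has a stronger gaze habit. Once the fitted values cross, the lower-valued target is usually the side practised for days. That pull can persist for dozens of trials after the values adjust, so counting only late saccades keeps the ambiguity.

Find each animal's preferred side before the exchange and call it old. Using values from just before each later saccade, calculate the fraction going to old when old is worth less, and the fraction going to new when new is worth less. Give both denominators, since the second will be small and may reflect fast relearning.

Next, score lower-valued saccades during stable performance before the exchange. This is your cleaner measure, because practice and value then point the same way. Generally noisier animals should score higher there too. An age difference found only in returns to the old side suggests habit or slow relearning.

These checks are not a validated correction. Run them on simulated animals differing only in habit, then only in randomness, and report both readings if you cannot tell them apart.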